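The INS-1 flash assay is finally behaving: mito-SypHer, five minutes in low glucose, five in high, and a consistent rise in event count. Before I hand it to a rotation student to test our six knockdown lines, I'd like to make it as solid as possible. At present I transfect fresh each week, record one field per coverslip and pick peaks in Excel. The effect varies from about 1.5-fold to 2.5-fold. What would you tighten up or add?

The most useful addition is a low-to-low glucose control, since high glucose always comes second and accumulated light or the solution change could raise counts. Your 1.5- to 2.5-fold spread is otherwise workable.

1. Standardise the preparation. Fix passage range, density and time after transfection, and preincubate for an hour in 2.8 mM glucose before stepping to 16.7 mM, or keep your established concentrations.
2. Record TMRM (try 4 to 20 nM) alongside SypHer, since a knockdown can remove flashes while the underlying depolarisations continue. Detect TMRM drops, then score each for a flash. This pairing may not hold in INS-1, so check that about 90% of control drops flash, and otherwise count each channel independently.
3. Replace manual peak picking with a locked script. Glucose shifts both signals, so use a rolling local baseline and exclude the transition with a fixed window.
4. Record three coverslips per line on at least four independent days. Extra fields help only if you can maintain the frame rate.
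5. Run the non-targeting control every session, with coded lines in random order. Split the six into batches if necessary.
6. Report low and high depolarisation rates per mitochondrial area and the fraction that flash, with day as a block in the analysis. Fold changes alone are noisy when basal counts are small.
7. End with 30 mM ammonium chloride to confirm that the sensor responds.

Verify knockdown at the passages imaged, and confirm hits with a second hairpin or rescue. Weekly transfection is fine within a fixed brightness range. Have the student reproduce your control response twice before starting the knockdowns.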